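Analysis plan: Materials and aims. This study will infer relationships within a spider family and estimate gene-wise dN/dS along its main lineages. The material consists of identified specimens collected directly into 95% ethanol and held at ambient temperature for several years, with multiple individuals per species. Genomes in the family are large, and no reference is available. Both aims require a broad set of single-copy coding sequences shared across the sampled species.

Rationale. We will attempt transcriptome sequencing from the existing specimens before considering other sources. Their age does not rule this out, because dehydration probably retards RNA degradation and overlapping fragments suffice for assembly. Capture would confine us to baited loci, shotgun sequencing would yield mainly noncoding DNA, and recollection would take seasons.

Pilot. A few specimens, including the oldest, will pass through the entire workflow first. Our planning targets are BUSCO recovery approaching 90%, which may include fragments, and a few thousand shared orthologs.

Extraction. One whole individual per species will be blotted dry and powdered over liquid nitrogen, while a second is retained as a voucher. Total RNA will be extracted in 900 µl of TRIzol with 8 µl of glycogen, with volumes increased for large animals. Extracts will be ranked on their full Bioanalyzer Pico profiles, since the natural 28S break in many arthropods distorts integrity scores.

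Sequencing. The best extracts will undergo low-input cDNA synthesis and amplification, Nextera XT preparation, and two-sided bead selection for 500–700 bp. Libraries will be read as 250 bp paired ends.

Gene recovery. Reads will be assembled with rnaSPAdes and collapsed with CD-HIT at 90% identity. Coding regions will be predicted from the longest transcripts, and prey and microbial sequences excluded. HaMStR assignments to curated arachnid OrthoDB groups, at an E-value below 1e-20, will be compared with de novo groups from OMA. Phylogenetic alignments must span at least 200 amino acids with no more than 50% missing data.

Checks and limits. We will report complete and fragmented BUSCOs separately, assess 3′ bias, and test depth by subsampling reads. The failure rate and the loss relative to frozen tissue are unknown, so we will reserve spares and log every attempt. Species that fail repeatedly will move to DNA or fresh material. We will not estimate expression levels, for which this approach is unvalidated.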